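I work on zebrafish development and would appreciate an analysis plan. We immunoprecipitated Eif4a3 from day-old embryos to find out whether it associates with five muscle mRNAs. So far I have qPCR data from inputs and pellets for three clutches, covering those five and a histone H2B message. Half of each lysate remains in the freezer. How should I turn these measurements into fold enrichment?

Most people would divide by the intronless histone message. In human cells, however, eIF4A3 and Casc3 crosslink to that class, and a reference bound at twice background would halve your estimates.

Use the remaining lysate for side-by-side Eif4a3 and IgG precipitations, matching antibody amounts and volumes. For each primer pair, report both recoveries relative to input, with 2^(Cq_IgG − Cq_Eif4a3) as enrichment. Treat H2B as a possible weak target. Published observations are inconsistent and may not transfer to fish, so call it unbound only if it stays near IgG with and without Eif4a3 depletion.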